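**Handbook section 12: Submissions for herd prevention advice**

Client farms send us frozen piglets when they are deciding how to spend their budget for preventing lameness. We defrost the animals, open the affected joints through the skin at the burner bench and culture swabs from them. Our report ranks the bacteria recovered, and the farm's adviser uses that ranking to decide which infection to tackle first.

1. Start with a normal-looking joint, because even careful preparation leaves background growth that needs measuring.
2. **Treat every cleaned site with 70% alcohol.** With flame alone, surviving skin bacteria can top the ranking.
3. Allow drying and remove alcohol supplies to prevent fire.
4. Flame for 2–4 seconds, cut with a sterile blade and swab clear of the edges, which may still carry bacteria.
5. Rank organisms by their excess over controls, since presence alone proves little.
6. Log the fraction of mixed cultures, because alcohol's benefit is not firmly established.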